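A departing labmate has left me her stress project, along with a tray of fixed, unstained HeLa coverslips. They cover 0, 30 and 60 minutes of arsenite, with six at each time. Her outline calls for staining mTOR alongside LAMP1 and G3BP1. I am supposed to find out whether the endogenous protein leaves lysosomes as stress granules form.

Where mTOR appears in a stressed cell depends on which antibody is used. Cell Signaling 7C10 picks out the lysosomal pool, while Santa Cruz sc-1549-R picks out the one in granules. That bears directly on the word "leaves". With sc-1549-R alone I might see an apparent wholesale move, and with 7C10 alone I might see no arrival in granules at all.

So I'll divide every time point into three coverslips for 7C10 with LAMP1 and three for sc-1549-R with G3BP1. Their shared rabbit host rules out ordinary co-staining. For each series I'll plot the mTOR signal within the marker outline divided by the signal just outside it. Any claim of departure must come from the 7C10 series, and any claim of arrival from the other. I can't subtract one from the other to calculate how much moved.

How far do I trust this? The selectivity has been described only qualitatively, and its cause is untested. Before writing anything up, I'll stress fresh mTOR-depleted cells and see whether each pattern disappears.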